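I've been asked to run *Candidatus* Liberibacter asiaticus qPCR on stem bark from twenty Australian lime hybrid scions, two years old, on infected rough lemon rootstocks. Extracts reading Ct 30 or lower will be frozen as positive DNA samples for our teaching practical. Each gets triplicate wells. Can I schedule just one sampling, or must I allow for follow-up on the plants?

These stems are joined to an outside supply of what I'm detecting, and a durable marker can collect where it was never made. In mice, fluorescent protein from a tumour gathers on resident lymph node cells even without metastasis.

Something comparable may well happen here. On infected rootstocks, stems can test positive to the tip, probably through import, while leaves stay negative and budwood transmits nothing. A susceptibility call would need leaves, forced regrowth and transmission tests.

But that error requires a claim about the scion, and I'm making none. The practical needs tubes containing target DNA. DNA from imported or dead bacteria serves perfectly well.

I'll book one sampling, run the triplicates with the usual controls, and freeze the extracts that meet the cutoff.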